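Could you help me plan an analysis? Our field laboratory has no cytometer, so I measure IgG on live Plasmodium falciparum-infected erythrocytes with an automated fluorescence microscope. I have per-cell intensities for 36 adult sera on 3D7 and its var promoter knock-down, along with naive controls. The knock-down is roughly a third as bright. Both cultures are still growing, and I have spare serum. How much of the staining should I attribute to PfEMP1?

You need one more baseline first. The knock-down appears to keep some surface PfEMP1, so perhaps half of its brightness could belong to the antigen you meant to remove. That holds for a microscope just as for a cytometer.

1. Incubate stage-matched pigmented trophozoites of both lines in PBS with or without 10 µg/mL TPCK-treated trypsin for 15 minutes at 37 °C. Add inhibitor and wash. Keep to this dose, which generally cleaves PfEMP1 but reportedly spares RIFINs. At 1 mg/mL you would lose those too.
2. Stain with serum at 1:10 and image at identical, unsaturated exposures.
3. Take geometric mean intensities, subtract uninfected cells, and then subtract each preparation's naive mean.
4. For reactive sera, report (P − T)/P as the PfEMP1 share, where P is mock parental and T is trypsinized knock-down. Give the untreated comparison as a conservative estimate.

The supporting evidence is thin, so look for a plateau across 0, 5 and 10 µg/mL, and blot for surviving RIFIN and STEVOR. Trypsin-resistant PfEMP1 would call for a matched SBP1 knockout instead.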